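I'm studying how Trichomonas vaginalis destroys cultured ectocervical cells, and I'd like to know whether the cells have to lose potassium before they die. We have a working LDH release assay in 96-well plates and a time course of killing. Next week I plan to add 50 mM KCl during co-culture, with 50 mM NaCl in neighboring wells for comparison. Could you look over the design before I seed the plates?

Expand that single dose into a dilution series. At 50 mM, NaCl can itself block most killing by amoebae, leaving little room for KCl to look better. Whether that holds for Trichomonas is uncertain, and the curves will tell you.

1. Prepare KCl, NaCl and choline chloride at 0, 1.6, 3.1, 6.25, 12.5, 25 and 50 mM added. Note the medium's own potassium.
2. Run potassium sulfate at half those molarities, supplying equal potassium without extra chloride.
3. Add salts just before parasites, and read at your earliest time with clear killing.
4. Subtract release from parasite-free wells containing the same salt dose, dropping injurious doses. Set killing without added salt to 100%.
5. Fit each curve against added cation concentration to obtain its half-inhibitory concentration (IC50), plateau and confidence intervals.

Divide each control's IC50 by that of KCl. Ratios reliably above one, with similar potency for both potassium salts, support selectivity even if everything protects at 50 mM.

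The trichomonads also encounter these salts. Before claiming a host mechanism, silence host potassium channels and confirm that potassium loss precedes lysis.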